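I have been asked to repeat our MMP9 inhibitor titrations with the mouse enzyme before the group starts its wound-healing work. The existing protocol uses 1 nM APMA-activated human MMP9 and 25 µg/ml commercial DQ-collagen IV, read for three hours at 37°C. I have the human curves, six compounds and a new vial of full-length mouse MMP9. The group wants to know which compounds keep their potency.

The collagen in that reagent is human, so changing the enzyme creates a pairing I have not validated. At 1 nM, I should expect human MMP9 to give a rising trace and mouse MMP9 to follow the blank, even if it is active. That would leave nothing to inhibit.

I will therefore titrate both enzymes on DQ-gelatin, which both cleave. After overnight APMA activation at 37°C, I will start with 0.25 nM human or 1 nM mouse enzyme on 25 µg/ml substrate and read for 30 minutes. A dilution series will show where initial rates are proportional to enzyme concentration. Once the uninhibited signal clearly exceeds the no-enzyme blank, I can calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

The evidence for the mouse enzyme's failure on this collagen is thin, and the mechanism is unknown, so I will spare a few wells to check. If it cleaves gelatin but stays flat on a collagen lot that human MMP9 digests, the pairing is responsible. If it fails on gelatin too, I will question its activation or quality.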